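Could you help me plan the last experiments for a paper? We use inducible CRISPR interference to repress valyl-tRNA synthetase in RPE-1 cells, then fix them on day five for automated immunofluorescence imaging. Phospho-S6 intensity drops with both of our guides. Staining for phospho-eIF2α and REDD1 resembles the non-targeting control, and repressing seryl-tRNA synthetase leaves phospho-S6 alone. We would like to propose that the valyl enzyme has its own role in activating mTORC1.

First find out how much protein these cells are making. After days of synthetase depletion, synthesis can be down by roughly two thirds while both of your markers look normal. Imaging them does not help, because neither is a rate. Phospho-eIF2α reports one route to inhibition, and REDD1 abundance reflects production and degradation, both of which can adapt. The evidence for this failure is narrow and cannot predict your deficit, so measure it.

1. On day five, label each line with [³⁵S]methionine/cysteine for two hours in medium containing full nutrients and serum. Include the non-targeting guide and background wells given 100 µM cycloheximide 30 minutes before labeling.

2. Count acid-precipitable label and normalize to cell number or protein. Relative synthesis is (knockdown − background)/(non-targeting − background).

3. Confirm that the seryl enzyme is depleted to a similar depth, and calculate synthesis for that line too. Equal depletion can have very unequal effects. If that line still translates normally, its normal phospho-S6 does not make the valyl enzyme special.

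4. Repress mTOR and measure synthesis again. Because mTORC1 controls translation, this estimates how much of any decline could follow from the signaling change.

5. If synthesis is reduced, titrate cycloheximide in control cells, using labeling to find doses that bracket the deficit. Treat for the full duration of the knockdown, replacing drug and medium daily. A short exposure cannot model days of depletion. Repeat with lactimidomycin, which acts by a different mechanism.

6. Image phosphorylated and total S6 in every condition, and report both alongside their ratio. Prolonged inhibition can change the total.

If the inhibitors reproduce the signaling loss, reduced translation could explain your phenotype. If they do not, general inhibition is an unlikely cause, but you must still distinguish a non-translational function from selective loss of a pathway regulator.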